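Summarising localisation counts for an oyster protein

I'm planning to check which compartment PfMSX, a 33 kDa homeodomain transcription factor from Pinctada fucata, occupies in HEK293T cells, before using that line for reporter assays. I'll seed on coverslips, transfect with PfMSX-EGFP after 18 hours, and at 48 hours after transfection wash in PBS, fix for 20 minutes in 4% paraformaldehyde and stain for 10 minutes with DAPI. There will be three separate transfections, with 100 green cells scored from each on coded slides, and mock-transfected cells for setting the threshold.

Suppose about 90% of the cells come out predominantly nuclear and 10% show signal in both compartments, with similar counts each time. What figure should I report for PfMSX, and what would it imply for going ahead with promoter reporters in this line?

Let's follow the green signal from plasmid to tally. We start by making a fusion of about 60 kDa, and the first question is whether the 27 kDa tag chooses its destination. EGFP has no targeting signal, and on its own it spreads through both nucleus and cytoplasm. To explain our result, it would have to concentrate the protein in the nucleus in nine cells out of ten, which it has no good means of doing. Its bulk slows passive entry and could mask an import signal, but both would tend to leave more in the cytoplasm. Nuclear accumulation is much better explained by the basic, DNA-binding homeodomain and the conserved import machinery.

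Over the next 48 hours, some fusion could be clipped to release free EGFP, and heavily expressing cells could saturate import or nuclear binding sites. Either would move cells into the mixed category. They may account for some of our 10%, so we shouldn't read that group as evidence of regulated shuttling, but they wouldn't create the nuclear majority.

Then we wash, fix and count. Could we leave a cytoplasmic pool behind? The membranes are intact during the PBS wash, and paraformaldehyde crosslinks soluble protein with no prior detergent extraction, so a loss large enough to change the classification is unlikely. DAPI marks the nucleus in a separate channel, and the mock threshold removes autofluorescence. Untransfected and very dim cells drop out, which makes our denominator the detectably expressing cells.

So we report that PfMSX-EGFP was predominantly nuclear in about 90% of GFP-positive HEK293T cells and in both compartments in about 10%, giving the mean and spread of three transfections of 100 cells each. That is a percentage of cells, not of protein molecules. The factor reaches the compartment where it needs to act, so we can go ahead with the reporters, which will test whether it regulates our promoters in this line.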